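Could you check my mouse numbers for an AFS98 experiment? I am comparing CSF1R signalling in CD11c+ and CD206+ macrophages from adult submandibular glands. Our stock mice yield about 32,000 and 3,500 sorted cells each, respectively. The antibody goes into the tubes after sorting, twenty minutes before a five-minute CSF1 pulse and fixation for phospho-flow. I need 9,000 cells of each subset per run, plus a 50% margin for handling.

Plan on four mice per run, using your normal yields. Your target is 13,500 cells, and dividing by the scarcer subset's 3,500 rounds up to four. Those animals supply ample CD11c+ cells.

Yields become uncertain when mice receive AFS98 before harvest. CD11c+ cells then decline markedly, while CD206+ losses vary among labs, so you would check each subset in a pilot. Your cells first meet the antibody after sorting, when it cannot change what the gland supplied. Go ahead without a depletion allowance.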